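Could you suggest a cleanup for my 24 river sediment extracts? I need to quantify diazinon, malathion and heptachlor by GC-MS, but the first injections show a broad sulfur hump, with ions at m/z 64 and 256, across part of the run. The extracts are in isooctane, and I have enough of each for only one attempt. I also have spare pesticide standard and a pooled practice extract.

Use coarse, high-purity copper granules, 10–40 mesh. Copper's reputation for destroying these pesticides comes from fine powder. With granules, expect roughly 85–90% recovery from solvent, and treatment at least as gentle overall as tetrabutylammonium sulfite.

Activate them with concentrated hydrochloric acid, then rinse three times each with ultrapure water, methanol and dichloromethane, in that order. Add half-teaspoons until fresh metal stays bright, refrigerate overnight, and top up if it darkens further.

The evidence covers clean solvent only, so first confirm spike recovery and sulfur removal in your practice extract.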